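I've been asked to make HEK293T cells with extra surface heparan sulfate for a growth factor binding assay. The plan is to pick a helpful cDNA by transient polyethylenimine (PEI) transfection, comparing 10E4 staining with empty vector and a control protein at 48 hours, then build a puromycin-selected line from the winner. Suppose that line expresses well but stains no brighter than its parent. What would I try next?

I'd be tempted to pick more clones. But I would have chosen the winner under a treatment that is long gone by the time I use it. If a selection step erodes the trait being scored, it rewards resistance to the erosion as readily as real improvement, and that advantage vanishes along with the treatment.

PEI does erode this trait, by drawing heparan sulfate proteoglycans inside the cell. My winner might have topped equally dosed controls just by losing less. That is probably what ephrin-B1 does, though one protein is thin grounds for assuming it of mine. If so, more clones would waste weeks.

So I'd return to the transient assay and deliver the winner, empty vector and control protein with Lipofectamine and PEI side by side, adding untreated cells and harvesting together without trypsin. I'd need similar surface expression with both reagents, and lipid empty-vector wells as bright as untreated ones. If the winner exceeds untreated cells with both, the stable line is worth troubleshooting. If it only narrows the gap that PEI opens, I'll drop it and rescreen with the verified lipid.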